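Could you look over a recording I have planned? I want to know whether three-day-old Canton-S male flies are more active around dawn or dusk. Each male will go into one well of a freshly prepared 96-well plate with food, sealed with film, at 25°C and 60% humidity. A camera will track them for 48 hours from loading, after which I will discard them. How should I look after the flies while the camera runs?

Most people would load the plate and leave it alone, and that is right here. Plate upkeep matters when Canton-S males stay in sealed wells for weeks, because fewer survive four weeks with weekly plate changes than with changes every 2–3 days. Your recording finishes 48 hours after loading, before even that faster schedule would be overdue. A transfer midway would only disturb the behavior you want to measure. Load the males, record both days without interruption, and compare dawn with dusk as planned.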